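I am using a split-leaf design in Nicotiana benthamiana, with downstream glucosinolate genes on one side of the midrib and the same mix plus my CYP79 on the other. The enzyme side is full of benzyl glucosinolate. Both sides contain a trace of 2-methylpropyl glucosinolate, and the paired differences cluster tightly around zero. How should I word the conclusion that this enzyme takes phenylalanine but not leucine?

Leucine is still an open question. Pairing removes variation between leaves, but an active CYP79 can shut down host background in its own half. The trace there might then be wholly your enzyme's work, despite a difference of zero.

Repeat with three separate patches at matched strain doses, giving the third the phenylalanine-using CYP79A2. Present each patch's actual concentration and the detection limit, and name the downstream set, since the profile depends on it. If CYP79A2 is similarly productive and removes the trace, yours may use leucine weakly. Test that by measuring oxime from microsomes fed only leucine.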